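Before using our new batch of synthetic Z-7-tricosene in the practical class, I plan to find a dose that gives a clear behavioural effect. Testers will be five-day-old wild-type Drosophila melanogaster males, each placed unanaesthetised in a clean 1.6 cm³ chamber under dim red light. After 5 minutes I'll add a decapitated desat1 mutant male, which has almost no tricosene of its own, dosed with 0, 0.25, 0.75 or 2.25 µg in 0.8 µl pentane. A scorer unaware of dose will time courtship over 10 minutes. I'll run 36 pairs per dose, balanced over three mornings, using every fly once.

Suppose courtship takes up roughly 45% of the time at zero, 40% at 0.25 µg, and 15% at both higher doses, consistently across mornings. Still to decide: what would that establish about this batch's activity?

From the tester's side, the assay begins with a brief disturbance, followed by five minutes to settle, with no anaesthetic to recover from. He then meets a target that can neither flee nor court back. Dim red light offers little visual guidance, so he relies heavily on tapping and tasting its cuticle, exactly where the tricosene lies.

Could he be responding to solvent or to a deteriorating target? Under a microlitre of pentane evaporates within seconds in open air, and decapitated flies remain alive well beyond ten minutes. Tricosene is barely volatile and stays available throughout. Zero-dose targets receive the same treatment, and 45% courtship shows that they remain attractive and the testers motivated.

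Could the coating simply smother attractive cues? That would be a concern with a gross overload, but 0.75 µg is roughly what a normal male carries. Tripling it adds no suppression, which fits a saturating sensory response better than progressive masking.

The result would establish that this batch inhibits male courtship at a physiological dose, reducing it by about two-thirds. Most of the effect appears between 0.25 and 0.75 µg, with little evidence of activity at the lower dose. For the class, 0.75 µg per target is a sound choice.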